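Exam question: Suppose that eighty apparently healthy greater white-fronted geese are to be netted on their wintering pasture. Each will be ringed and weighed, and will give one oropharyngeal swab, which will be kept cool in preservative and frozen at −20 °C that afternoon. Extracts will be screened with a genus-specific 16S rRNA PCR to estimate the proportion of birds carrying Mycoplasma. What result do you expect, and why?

Model answer: The obvious worry is that DNA will decay in the field, but preservative and same-day freezing take care of that.

More important is that a claim about the whole bird will rest on a single body surface. Microbes occupy particular tissues, and close relatives in different hosts need not occupy the same ones. When the sampled surface isn't the inhabited one, carriers test negative however broad the assay, since their microbes never enter the tube.

The throat is a natural choice to anyone who knows the mycoplasmas of chickens, but those of geese are associated with the cloaca and reproductive tract. I therefore expect only a few positives, with perhaps nine in ten detectable carriers missed. The evidence is limited, so the direction is more certain than the size. The investigators could wrongly conclude that carriage is rare in healthy wild birds and belongs to farms or sick flocks.

Healthy wild geese can commonly carry Mycoplasma in the cloaca, and the one swab should be taken there. Insert a sterile synthetic swab gently, 1–2 cm into the vent, and rotate it against the wall to collect lining and not just faeces. Keep the planned storage and PCR, adding an internal amplification control because faeces can inhibit the reaction. With that change, a majority of the birds may well test positive. Report positives over birds tested, stating the host species and the swab site.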